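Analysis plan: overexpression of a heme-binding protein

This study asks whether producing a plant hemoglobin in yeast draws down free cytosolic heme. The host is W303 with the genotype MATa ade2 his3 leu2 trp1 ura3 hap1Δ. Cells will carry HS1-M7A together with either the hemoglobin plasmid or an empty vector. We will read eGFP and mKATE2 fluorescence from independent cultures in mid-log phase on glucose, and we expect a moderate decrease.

A hasty report would present the raw fluorescence ratio as the amount of heme, although the ratio falls as heme binds and means little until the sensor's limits are known. Those limits also show whether a decrease is detectable. That becomes a problem in yeast with functional Hap1, including ordinary W303, where M7A is usually almost empty and HS1 is the better prospect. Our host carries hap1Δ, so that problem does not arise. We expect M7A to be about 25-60% occupied and HS1 to be essentially full, and we will use M7A as planned.

1. We will record the HAP1 genotype and derive both groups from this single host.

2. We will calibrate in both the hemoglobin strain and the vector control. Cells depleted of heme will supply the lower occupancy limit, R_empty, and permeabilized cells given saturating hemin will supply the upper one, R_full.

3. For every culture, we will subtract background, divide eGFP by mKATE2 to obtain R, and compute occupancy as (R − R_empty)/(R_full − R_empty).

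4. During routine setup, we will read M7A and HS1 once in control cells. The expected ranges are only planning guides, and this reading will confirm that M7A can move by clearly more than the noise among replicates in our medium.

5. If control occupancy is well above expectation, we will consider peroxide exposure and test catalase activity, because peroxide mobilizes heme.

6. We will estimate the difference in mean occupancy between groups, with a confidence interval based on independent cultures. Any later comparison of delivery rates will use this same host, since Hap1 loss slows delivery.

7. We will measure total heme separately, because it may rise even while free heme falls.

Lower M7A occupancy in the hemoglobin strain will be read directly as a smaller free pool. Results will remain in percent occupancy, which avoids assuming a binding affinity or heme oxidation state.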